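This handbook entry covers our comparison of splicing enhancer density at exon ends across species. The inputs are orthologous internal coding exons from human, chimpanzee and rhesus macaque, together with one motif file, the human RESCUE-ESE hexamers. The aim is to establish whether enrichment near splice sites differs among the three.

1. Scan all three species with the human file, as planned. Motif choice becomes a hazard when each species brings its own predictions and one set runs against its boundary trends, as the C-rich zebrafish list does. Here a single, well-supported list serves three closely related primates, so differences between lists cannot create a species difference. There is no need to audit or replace it.

2. Apply identical exon filters to every genome. Keep exons with confidently annotated boundaries in all three, because a misplaced splice site shifts the whole profile.

3. Define a 5′ flank, a 3′ flank and a core with the same rules throughout. Use exons long enough to keep these regions apart, so that no sequence is counted twice.

4. Slide a six-base window along each region one base at a time, and divide matches by the number of windows. A region of length L has L − 5 windows. Leave windows containing ambiguous bases out of both counts, so that assembly gaps do not lower the density.

5. Compare each flank with the core in each species. Keep the two ends separate, since their profiles need not be the same.

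6. Compare these enrichments between species, keeping orthologues paired. Obtain confidence intervals by resampling whole genes, because overlapping windows and exons from one gene are not independent.

7. If a second test is wanted, shuffle synonymous codons and scan again. Treat the result as conservative, because the shuffled sequences retain any enhancer signal carried by the choice of amino acids, and that signal is then counted as background.

8. Report the outcome as a difference, or lack of one, in predicted enhancer density. A match does not demonstrate activity, so a claim about a particular exon needs a splicing assay.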